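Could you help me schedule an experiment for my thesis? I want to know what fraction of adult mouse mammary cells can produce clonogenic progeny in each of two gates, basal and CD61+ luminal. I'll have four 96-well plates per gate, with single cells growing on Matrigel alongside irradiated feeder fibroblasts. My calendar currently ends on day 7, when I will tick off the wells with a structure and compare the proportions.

Add a week for a secondary colony assay, and run a pilot first. Your ticks will miss roughly half the luminal wells with clonogenic cells and few basal ones, creating a frequency difference between gates that are really similar.

1. On day 7, map the visible structures in pilot wells from each gate.
2. Collect all those wells individually, ticked or not. Give them 5 mg/ml dispase for 60–90 minutes at 37°C, follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette apart.
3. Replate with irradiated fibroblasts in adherent culture, using mammary colony medium with serum and EGF, 10 µM Y-27632 and 5% oxygen.
4. Count colonies after 6–7 days and lay the results over your map. Flag wells giving just one colony, which could come from a founder that never divided.

Give dilution-corrected output per positive clone its own figure, with medians and distributions. For frequency, keep the ticks only if both gates show close agreement. If unticked wells produce enough positives to shift the comparison, replate the main plates too and report the fraction of assayed wells yielding colonies.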